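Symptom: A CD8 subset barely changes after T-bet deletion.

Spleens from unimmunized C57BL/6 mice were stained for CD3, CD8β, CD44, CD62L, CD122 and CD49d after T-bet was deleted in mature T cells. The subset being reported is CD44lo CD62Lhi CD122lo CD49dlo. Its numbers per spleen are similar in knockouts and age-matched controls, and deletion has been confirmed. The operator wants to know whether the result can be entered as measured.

The CD44lo CD122lo profile identifies these as naive cells. A hidden knockout effect is a concern in the CD44hi CD122hi CD49dlo virtual memory gate, where Ly49+ CD8 Tregs can apparently persist without T-bet and mask the loss of their neighbors. Evidence for that varies among laboratories, but those Tregs fall outside a naive gate in any case.

Enter the counts as measured, without an Ly49 split. Inspect the plots as usual to confirm clean separation from CD44hi cells, and give the genotype difference with its confidence interval.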